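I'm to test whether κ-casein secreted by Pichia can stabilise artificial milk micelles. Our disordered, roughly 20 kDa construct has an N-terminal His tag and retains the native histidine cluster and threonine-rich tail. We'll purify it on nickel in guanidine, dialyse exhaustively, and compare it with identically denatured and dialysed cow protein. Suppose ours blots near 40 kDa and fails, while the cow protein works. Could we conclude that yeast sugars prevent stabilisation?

Damage from guanidine is what colleagues will ask about, but the cow control gets that treatment too.

What bothers me is inferring a molecule's makeup from its apparent size. Several makeups can give one size, and we tend to see whichever we had in mind. I remember that a fatty-acid-linked oligonucleotide can travel in plasma's "albumin" peak even without albumin, possibly on a scarcer protein about as large.

Here I have in mind a complete chain carrying sugar. If much of the chain were gone, I'd blame the sugar for a failure caused by missing sequence, and we might spend months engineering the wrong thing.

So that conclusion wouldn't follow. Pichia's O-mannosylation can conceal cleavage so thoroughly that a κ-casein fragment runs at double the intact mass. Nor does binding nickel under denaturing conditions establish that the tag survives, as tagless fragments come along, probably held by native histidines. Before making micelles, I'll blot constructs tagged at opposite ends and have the high band Edman-sequenced. A C-terminal tag alone, with an internal start, would show that the front is lost. I'll test the sugar explanation only on material with both ends confirmed.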